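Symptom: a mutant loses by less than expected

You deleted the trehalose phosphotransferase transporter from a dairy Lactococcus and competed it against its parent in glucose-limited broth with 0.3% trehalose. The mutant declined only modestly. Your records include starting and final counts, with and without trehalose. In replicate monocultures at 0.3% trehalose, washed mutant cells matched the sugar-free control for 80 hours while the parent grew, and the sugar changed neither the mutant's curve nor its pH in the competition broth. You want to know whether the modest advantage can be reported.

A hasty diagnosis would blame hidden trehalose use and throw away a sound mutant. That explanation applies when a second phosphotransferase system imports the sugar and supplies the enzymes left behind. The mutant then grows on the sugar, sometimes only after two days, or gets a boost from it in broth. In that case, deleting a pathway-specific enzyme gives a better comparison.

Your monocultures exclude this. They ran long enough to catch slow growth, and they showed no benefit in the very broth and concentration used for the competition. Keep the transporter mutant and finish the ordinary analysis.

1. Document the block with the curves you have. Divide the mutant's area under the curve with trehalose by its area without. Matching curves give a value near one, which also shows that the sugar is not inhibiting it. No titration is needed.

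2. Complete the routine strain controls if they are not on file. The mutant should grow normally on glucose, and returning the transporter gene should restore growth on trehalose.

3. Work out a competitive index for every replicate. Take mutant counts over parent counts at the end, and divide by the same ratio at the start.

4. Inspect the cultures without trehalose. Their indices should lie near one. If they do not, look for a marker cost or another general defect before assigning the difference to the sugar.

5. Compare the log indices with and without trehalose, and give the difference with its uncertainty across independent cultures.

6. If the controls pass and the difference exceeds replicate variation, report it as the advantage of trehalose use. A modest value is reasonable when both strains also have glucose to eat.

The conclusion holds for this broth at 0.3% trehalose. Repeat the growth tests if you later change the medium or raise the concentration.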